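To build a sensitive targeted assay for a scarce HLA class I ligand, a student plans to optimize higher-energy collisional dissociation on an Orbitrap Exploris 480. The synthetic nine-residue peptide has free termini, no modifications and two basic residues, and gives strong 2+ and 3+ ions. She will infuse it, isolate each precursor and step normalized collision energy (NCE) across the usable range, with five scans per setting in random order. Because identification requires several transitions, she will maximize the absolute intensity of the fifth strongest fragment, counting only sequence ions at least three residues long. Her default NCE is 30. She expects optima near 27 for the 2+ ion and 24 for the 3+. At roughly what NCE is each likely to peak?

The expected values of 27 and 24 hold if NCE adequately compensates for charge, both precursors fragment with similar ease, and the chosen objective peaks where general-purpose identification does.

Randomized order and repeated scans deal with spray drift and noise, and both precursors are strong, so the measurement should locate real optima. The objective matters more. The fifth strongest long fragment peaks once the precursor is largely consumed and several cleavages have opened, but before those products break into short and immonium ions. Each optimum should therefore lie only a little above that precursor's own dissociation range.

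Normalization can be checked roughly. A nonamer of about 1,100 Da appears near m/z 550 and 370. The applied voltage falls with m/z and carries a modest charge correction, giving approximately 25 V for the 2+ at NCE 27 and 17 V for the 3+ at NCE 24. Multiplied by charge, both come to about 50 eV. Her expectation thus amounts to giving the two ions nearly equal collision energy.

Their barriers are unlikely to be equal. In the 2+ ion, two basic residues can hold both protons, so energy is needed to move one onto the backbone before cleavage. A setting in the upper twenties is reasonable, somewhat higher with two arginines and lower with lysine or histidine. In the 3+ ion, the third proton has only the weakly basic amino terminus or the backbone available. It is readily mobile, and repulsion among three charges on nine residues lowers the barrier further.

The 3+ should consequently fragment at much lower energy, and its multiply charged products will be prone to breaking again. At NCE 24, much of the signal may already have passed into ions too short to count. If it needs roughly half to two-thirds of the energy of the 2+, its optimum falls around NCE 12–18, although the exact value depends on sequence.

The likely peaks are therefore near NCE 27–30 for the 2+ and near 15 for the 3+, well below the expected 24. The sweep should extend down to about 10 or lower so that the 3+ maximum is bracketed.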